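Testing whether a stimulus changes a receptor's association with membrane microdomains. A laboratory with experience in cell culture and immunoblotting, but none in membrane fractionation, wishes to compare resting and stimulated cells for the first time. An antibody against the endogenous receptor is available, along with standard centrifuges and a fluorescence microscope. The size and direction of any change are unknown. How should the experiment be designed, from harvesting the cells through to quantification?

Start with cold detergent extraction into soluble and insoluble fractions, which needs only a microcentrifuge. Compare vehicle with 2, 10 and 30 minutes of stimulation, using about two million cells each.

Wash in ice-cold PBS, scrape into 200 µl of buffered saline containing 1% Triton X-100 and protease and phosphatase inhibitors, and leave on ice for 30 minutes. Save some input, spin at 16,000 g for 20 minutes at 4°C, and sonicate the pellet in SDS buffer, matching the supernatant volume. Pilot 0.25 to 1% Triton first, choosing partial extraction so either shift is visible. If the receptor stays insoluble throughout, pilot warmer extractions, starting around 20°C, since even weakly associated protein can pellet in the cold. Fix the temperature and time before comparing.

Blot equal volumes, with flotillin (insoluble) and transferrin receptor (soluble) as controls. Quantify pellet/(pellet + supernatant) from unsaturated bands across three or more independent experiments.

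Cytoskeletal binding also causes insolubility, so confirm shifts by cholesterol depletion or flotation in a borrowed ultracentrifuge, and check internalisation by immunofluorescence.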